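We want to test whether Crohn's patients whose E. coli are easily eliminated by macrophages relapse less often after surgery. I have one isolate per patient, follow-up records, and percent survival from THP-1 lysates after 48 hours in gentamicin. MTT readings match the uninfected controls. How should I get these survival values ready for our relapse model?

Validate that predictor first. Isolates that escape alive die in gentamicin and look eliminated, even with normal MTT. Repeat the infections, washing twice and switching to antibiotic-free medium two hours before each of several harvests. Plate each well's entire supernatant (S) and lysate (L). Check every isolate for multiplication by timed colony counts of macrophage-free supernatant, since optical density misses early divisions, and shorten the interval if necessary. Model retention, L divided by baseline, alongside release, S/(S+L). Do not code high-release isolates as eliminated. Whether such release happens in patients remains unknown.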